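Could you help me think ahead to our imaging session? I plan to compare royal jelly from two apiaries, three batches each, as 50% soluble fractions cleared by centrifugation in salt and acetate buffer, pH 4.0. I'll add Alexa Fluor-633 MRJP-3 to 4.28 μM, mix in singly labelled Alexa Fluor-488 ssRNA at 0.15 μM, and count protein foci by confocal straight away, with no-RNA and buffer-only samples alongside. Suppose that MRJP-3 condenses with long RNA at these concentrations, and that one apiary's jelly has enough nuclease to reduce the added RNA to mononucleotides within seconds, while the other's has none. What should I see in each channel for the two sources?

The two channels report different things. The 633 channel shows where the labelled MRJP-3 is, whereas the 488 channel follows the dye, whether or not it is still attached to a long RNA. Condensation depends on a chain being long enough to bridge several proteins. Mononucleotides cannot do that, and digestion within seconds will be complete before the first image is taken.

One possible complication is that Alexa Fluor-488 itself clusters the protein, producing foci regardless of RNA length. However, each RNA carries only one dye, giving 0.15 μM dye against 4.28 μM labelled protein, or about one per 29 proteins before counting the jelly's own MRJP-3. A small, water-soluble dye would have to be a remarkably potent aggregating agent to matter at that ratio, and a single label offers little means of cross-linking. The digested samples also retain the same amount of dye, so its presence alone could not explain a difference between apiaries.

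Native RNA in the jelly could also produce some protein foci without any addition, particularly in the nuclease-free source. It would obscure the response to added RNA only if condensation were already near saturation. The no-RNA samples measure that background directly, and native RNA cannot itself make foci fluoresce in the 488 channel.

The nuclease-free jelly should therefore show distinct 633 foci with coincident 488 signal, over some diffuse background, resembling protein plus RNA in buffer. The nuclease-rich jelly should show largely diffuse 633 signal, with foci at or near its no-RNA level. Its 488 channel should be diffuse rather than dark, because digestion leaves the fluorophore intact. The three batches from each apiary should follow their source's pattern, with clearly more protein foci in the nuclease-free jelly.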